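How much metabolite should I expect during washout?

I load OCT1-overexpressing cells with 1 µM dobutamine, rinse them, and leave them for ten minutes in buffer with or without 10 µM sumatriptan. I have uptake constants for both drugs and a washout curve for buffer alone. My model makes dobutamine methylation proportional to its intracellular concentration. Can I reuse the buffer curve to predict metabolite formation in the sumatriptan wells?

Best answer: No. Provisionally allow for about twice as much metabolite formed during washout. Although sumatriptan is a substrate, it can inhibit dobutamine efflux, roughly doubling retention from two minutes onward, even well below its uptake Km. Neither low occupancy nor absent uptake inhibition excludes this. It may accumulate and block export from inside, though that is unproven.

Measure cellular dobutamine in both conditions at 0, 0.5, 2, 5 and 10 minutes, then multiply each curve's area by your methylation rate constant. The evidence is narrow, and lower OCT1 expression should shrink the difference.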